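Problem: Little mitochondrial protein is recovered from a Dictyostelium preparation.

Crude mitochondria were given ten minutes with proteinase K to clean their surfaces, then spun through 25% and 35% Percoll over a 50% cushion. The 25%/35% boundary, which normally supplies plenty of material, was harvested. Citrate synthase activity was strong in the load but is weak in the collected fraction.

Assay the 35%/50% boundary before concluding that digestion destroyed the organelles. Protease can make intact mitochondria band denser, probably by detaching buoyant scraps of other organelles, so your customary harvest may miss them.

Repeat the spin with digested and undigested portions in separate tubes. Recover both boundaries from each, and measure citrate synthase and a contaminant marker. Use the fraction richest in mitochondria once you have confirmed that an intermembrane-space protein survived digestion. This behavior is known from one Acanthamoeba strain, so your two tubes must establish whether Dictyostelium shares it.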